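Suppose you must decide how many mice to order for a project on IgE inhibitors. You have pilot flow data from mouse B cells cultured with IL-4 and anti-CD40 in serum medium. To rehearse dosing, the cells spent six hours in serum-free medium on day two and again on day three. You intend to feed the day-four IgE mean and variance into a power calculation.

Those percentages arise from your stimuli working together with glucocorticoids in the serum. Each dosing window removes that hormonal support, depressing IgE while IgG1 stays nearly normal. Your calculation would therefore rest on a weakened baseline. Repeat the pilot with about 100 ng/mL corticosterone in both windows, keeping the stimuli present. This restores switching without adding protein. Include unsupplemented and continuous-serum cultures from the same mice, and adjust the dose until IgE matches continuous serum. Then estimate your mean and variance under that condition, and use it for the project.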